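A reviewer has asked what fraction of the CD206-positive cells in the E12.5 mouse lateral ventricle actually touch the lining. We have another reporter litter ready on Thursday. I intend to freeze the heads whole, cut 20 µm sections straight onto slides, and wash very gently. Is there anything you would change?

Yes, change the preparation. Even with whole heads and gentle washes, cryosections can shed attached macrophages, making your fraction too low. Fix the brains, mount them unopened in agarose, and make vibratome slices around 500 µm thick. Above all, promptly cover each slice with more agarose, which traps the exposed cells where they sit. Let it solidify beneath a coverslip, remove the glass, and stain CD206 and ZO-1 inside the gel. Score contact in confocal stacks away from either cut. Evidence remains slim, so verify that reporter cells stay put during staining.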